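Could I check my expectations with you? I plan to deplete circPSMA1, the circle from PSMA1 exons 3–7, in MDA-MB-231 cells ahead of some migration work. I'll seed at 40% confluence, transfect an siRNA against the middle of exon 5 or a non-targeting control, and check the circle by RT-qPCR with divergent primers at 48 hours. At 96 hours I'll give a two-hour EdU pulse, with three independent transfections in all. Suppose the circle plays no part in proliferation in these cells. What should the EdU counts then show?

If only the circle were depleted, you would expect matching EdU counts. But exon 5 is also in the linear PSMA1 mRNA, so your siRNA will cut both. That mRNA encodes an alpha subunit of the 20S proteasome, which cells need in order to divide. Existing proteasomes are long-lived, but 96 hours allows roughly two or three doublings to dilute them while new assembly is curtailed. Cell-cycle regulators should then accumulate, with cells arresting and some dying.

Would your checks reveal this? The divergent primers would simply report successful circle knockdown, and the non-targeting control leaves PSMA1 intact, so all three transfections could agree and still mislead you. The migration assay would suffer too. I'd switch to siRNAs spanning the exon 7 to exon 3 back-splice junction, and confirm that the linear mRNA is spared using primers outside exons 3–7.

With the present siRNA, expect a clearly lower EdU-positive fraction than in the control, and probably fewer cells, even though the circle plays no part in proliferation.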